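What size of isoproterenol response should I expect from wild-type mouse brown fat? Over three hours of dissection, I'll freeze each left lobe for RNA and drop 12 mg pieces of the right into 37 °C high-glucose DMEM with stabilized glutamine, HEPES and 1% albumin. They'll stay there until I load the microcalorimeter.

Whenever samples queue for an assay, I look at their temperature history, since storage can depress one function and spare another. In brown fat, that distortion comes with chilling. Ice, even with preservation buffer, can halve basal heat despite rewarming while leaving stimulated heat intact, which exaggerates the response.

Your only cold tissue goes for RNA, however. The calorimetry pieces stay warm and fed, and their wait is well inside the six hours over which basal output shows no detectable fall.

Expect roughly a doubling, and proceed as planned. Add isoproterenol just before sealing, allow about 45 minutes for equilibration, subtract medium-only blanks, and compare stimulated with basal heat per gram over the same window.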